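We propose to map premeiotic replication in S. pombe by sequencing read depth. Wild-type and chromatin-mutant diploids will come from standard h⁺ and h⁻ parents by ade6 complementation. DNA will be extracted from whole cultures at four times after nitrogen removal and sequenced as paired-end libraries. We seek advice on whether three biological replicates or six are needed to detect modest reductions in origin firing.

Review: The measurement pools all the cells, although the selection does not ensure that all can undertake the process. Nonparticipants dilute a pooled signal. If their share differs consistently between groups, further replicates simply make a false difference more convincing.

These diploids are selected for two ade6 alleles, but meiosis depends on two mating types. Such cultures contain cells expressing only one type, and cells that mate, probably because switching continues at mat1. This is known to confuse cytometry, and I would expect it to affect read depth too. Cells staying at 2C would contribute flat coverage and lower every origin peak. If the mutant culture held more of them, the authors would report weakened firing where there might be none. Extraction removes any chance to exclude those cells afterwards.

I recommend rebuilding the strains before choosing a replicate number. Use mat1-P and mat1-M parents that both carry H1Δ17, which prevents switching, with natMX linked to one allele and hphMX to the other. Introduce the chromatin mutation into both and select diploids on the two antibiotics together. Check an aliquot of each starved culture with map3 and mam1 reporters, which should be active in the same cells. Since tight synchrony is not guaranteed, estimate the remaining variance from a pilot using separate fresh double-resistant colonies, and set the replication from that.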